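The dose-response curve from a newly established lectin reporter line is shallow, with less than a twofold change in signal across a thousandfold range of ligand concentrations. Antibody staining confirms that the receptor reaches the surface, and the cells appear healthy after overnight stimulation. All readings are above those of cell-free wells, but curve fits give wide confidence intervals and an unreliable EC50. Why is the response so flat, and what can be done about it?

My best bet is that the receptor reaches the surface but is not being triggered productively. Many lectins need clustering, so soluble or low-valency ligands can bind with little signalling. Try a known particulate or plate-coated agonist. The next possibility is poor coupling: dectin-2 and Mincle need FcRγ, some hosts have too little Syk or CARD9, and some lectins barely activate NF-κB at all. Alternatively, the baseline may already be near the ceiling. Exceeding cell-free wells does not establish a ligand response.

One plate should separate these. Test reporter and receptor-negative cells with vehicle, your ligand, the known agonist and a receptor-independent stimulus, such as TNF for NF-κB or PMA/ionomycin for NFAT.

If the known agonist works, change your ligand's presentation or extend its dose range. If only the independent stimulus works, supply the missing signalling component or use a myeloid host. If vehicle readings are already high, dilute the supernatant or lower the gain to exclude assay saturation, then try fewer cells or sort for lower receptor expression. For dectin-2 with extra FcRγ, a high baseline may reflect recognition of the culture's own glycans, so test whether 48 hours in 25 mM mannose lowers it, with galactose as the control. If everything stays low, check the detection reagent and reporter itself.

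Should the native receptor remain weak, a CD3ζ chimera in NFAT reporter cells is a useful fallback for measuring recognition. Until the curve has two plateaus, report fold induction at stated doses instead of an EC50.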